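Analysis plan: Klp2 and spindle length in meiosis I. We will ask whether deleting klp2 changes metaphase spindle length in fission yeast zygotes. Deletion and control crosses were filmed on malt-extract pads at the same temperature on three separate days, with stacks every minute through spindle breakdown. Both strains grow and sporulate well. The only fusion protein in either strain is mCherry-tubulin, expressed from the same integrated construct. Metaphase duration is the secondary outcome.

We will compare the two genotypes directly. Extra validation is needed when a motor carries a fluorescent tag, because such a fusion can support growth and sporulation while partly failing in meiosis I. Here every motor present is untagged, and both strains share the tubulin marker. There is no motor fusion to validate, so the existing movies are sufficient and all phases remain eligible for analysis.

An analyst blind to genotype will trace pole-to-pole length and mark the start and end of the metaphase plateau. Each zygote will contribute its mean plateau length and its plateau duration. We will exclude cells only when drift or incomplete recording prevents measurement. Spindles that never reach a plateau will be counted and reported by genotype.

For each outcome, we will fit a linear model with genotype and imaging day, and report the genotype difference with its 95% confidence interval. Plots will show individual cells and daily means. A difference that is consistent across days will be read as the effect of losing Klp2 under these imaging conditions.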